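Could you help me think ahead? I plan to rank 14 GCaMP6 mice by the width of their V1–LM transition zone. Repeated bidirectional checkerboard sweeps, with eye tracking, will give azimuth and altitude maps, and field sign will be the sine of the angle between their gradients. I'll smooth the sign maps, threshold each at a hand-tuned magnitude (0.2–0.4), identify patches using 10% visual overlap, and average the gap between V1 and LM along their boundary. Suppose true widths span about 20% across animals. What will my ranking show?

Your ranking will mostly show which threshold you chose for each mouse, along with differences in map quality. It is unlikely to recover the order of the true widths.

Field sign describes whether the retinotopic map is mirrored. At the V1–LM border, the azimuth gradient reverses and the sign flips, which can happen abruptly whatever the width of any biological transition. Smoothing turns that flip into a ramp, and thresholding removes the strip where the ramp is close to zero. The gap you plan to measure is that strip, so its width is set largely by the smoothing kernel and the cutoff.

Near zero the ramp is roughly linear, making the gap roughly proportional to the threshold. For an ideal step from −1 to +1 smoothed with a Gaussian of standard deviation σ, a threshold of 0.2 gives a gap of about 0.5σ, and 0.4 gives about 1.05σ. Your tuning range can therefore double the measured width in the same animal, against true differences of only 20%. Moving from 0.30 to 0.36 would be enough to mimic the entire biological range. Noisy maps also have weaker smoothed sign values, which widens the gap and may influence the threshold you pick. Eye tracking and repeated sweeps improve the maps but do not remove this dependence, and the overlap criterion only helps decide how patches are split or merged.

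Use the sign maps to locate the border. For width, fit the azimuth reversal along profiles perpendicular to it, using identical processing in every mouse, and check whether independent sessions reproduce the order. A fixed threshold alone would still leave blur and noise controlling much of the gap. If the fitted widths are close to your widefield resolution, you will need two-photon mapping of individual cells to have a realistic chance of resolving 20% differences.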